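A control procedure can produce the very response that an experiment is meant to detect. Neuroscientists meet this when tagging pain-activated neurons in the mouse amygdala. Handling and needle puncture also excite that region, so saline-injected controls acquire tags and the contrast shrinks. Delaying the tagging drug by about five hours lets the needle's effect fade while the pain response persists.

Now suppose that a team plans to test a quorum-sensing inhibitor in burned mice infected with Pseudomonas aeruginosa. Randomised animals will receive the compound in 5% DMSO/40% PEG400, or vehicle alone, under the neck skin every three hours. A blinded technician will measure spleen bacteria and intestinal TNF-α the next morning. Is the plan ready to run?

Not while the only baseline is itself an intervention, able to narrow the gap between groups. The solvent corresponds to the needle, and reduced disease to the tagged neurons. PEG400 at 40% stops this bacterium growing, and the mixture can lower organ counts and inflammation even when injected away from the infection. A good inhibitor could therefore look feeble.

Waiting is no remedy here, since solvent arrives with every dose. Nor can the matched control recover a benefit that had no room to appear. The team should select for biological inactivity first, starting with 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin. They should look for slowed growth in culture, then pilot it against equal-volume saline in infected mice with the planned schedule and readouts. If any shift is small beside the expected drug effect, they can proceed, keeping both controls.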